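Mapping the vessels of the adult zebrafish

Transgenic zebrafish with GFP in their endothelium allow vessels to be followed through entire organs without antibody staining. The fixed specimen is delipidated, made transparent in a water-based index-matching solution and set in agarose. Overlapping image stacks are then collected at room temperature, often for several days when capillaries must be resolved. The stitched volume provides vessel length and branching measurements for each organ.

Include 1% EDTP by weight in the matching solution, the mounting gel and the chamber fluid, where its presence prevents washout. This compound, sold as Quadrol, makes GFP in cleared tissue nearly half again as bright and slows fading. Reducing laser power alone falls short because GFP also dims while waiting to be imaged, so late fields can appear to have fewer capillaries.

Some loss remains, and the benefit over days is poorly quantified. Pilot treated and untreated fish tissue, adding a pH-matched control because EDTP is alkaline.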